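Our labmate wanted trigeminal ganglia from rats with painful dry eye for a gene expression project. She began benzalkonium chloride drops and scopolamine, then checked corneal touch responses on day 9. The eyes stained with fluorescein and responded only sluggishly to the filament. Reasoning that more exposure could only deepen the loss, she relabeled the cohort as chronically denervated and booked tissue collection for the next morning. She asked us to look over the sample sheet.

One early examination cannot justify the word "chronically." In guinea pigs given these agents, a nearly numb cornea at about ten days becomes oversensitive by three weeks while exposure continues. Tomorrow's ganglia might therefore reflect passing acute injury. The guinea pig evidence is sparse and may not transfer to rats, so she needs her own time course.

She should defer collection and run a pilot with unchanged induction for at least three weeks, alongside saline controls. A veterinarian should follow the eyes against agreed humane endpoints. About twice a week, she should record blinking and lid opening, then lower the filament from 60 mm in 5 mm steps until two touches out of three draw a blink. Slit-lamp and tear assessments complete each session. Any new animals also need readings before induction.

Tissue intended to represent pain should be collected during continued dosing, once rats respond to longer filaments than controls and have persistent dry eye with little edema or ulceration. If that stage never arrives, she should not label the samples hypersensitive.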